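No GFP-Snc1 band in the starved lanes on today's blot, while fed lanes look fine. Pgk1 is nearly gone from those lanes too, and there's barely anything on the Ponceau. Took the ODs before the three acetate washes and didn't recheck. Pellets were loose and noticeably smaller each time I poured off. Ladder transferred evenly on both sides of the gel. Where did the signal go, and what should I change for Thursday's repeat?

Your signal most likely went down the sink with the cells. The shrinking pellets, faint Ponceau and missing Pgk1 all say that very little protein reached those lanes, and the even ladder argues against a transfer fault. Yeast often pellet loosely in glucose-free washes, and your ODs predate the losses. This blot can't tell you anything yet about Snc1 in starvation.

On Thursday, collect the cells on a 0.45 µm filter, rinse with acetate medium without letting them dry, and shake them off into the starvation flask. If you have to spin, use 3,000 g for five minutes in a swing-out rotor and pipette off the liquid, leaving a little behind. Handle the fed cells identically with glucose medium. Then read the OD again at harvest and take equal amounts, say 2 to 5 OD units each. Add TCA to 10% directly to the culture sample and leave it on ice for 15 minutes before spinning hard, which stops proteolysis and helps pelleting. Start with twice the culture you need, load about 0.2 OD units per lane, and check the Ponceau before committing antibody.

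If the harvest pellets match but the starved lanes are still weak, suspect extraction, since starved cells develop tougher walls. Bead beat the acetone-washed pellet in urea/SDS buffer, adding a little Tris base if the dye turns yellow. Should you have any of today's lysate left, running the maximum starved volume beside a dilution series of the fed sample may give you a rough preview.

Once Pgk1 and Ponceau are even, any remaining drop in GFP-Snc1 is worth taking seriously. Keep the region around 27 kDa on the membrane, because more free GFP with less full-length protein would point to degradation in the vacuole.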